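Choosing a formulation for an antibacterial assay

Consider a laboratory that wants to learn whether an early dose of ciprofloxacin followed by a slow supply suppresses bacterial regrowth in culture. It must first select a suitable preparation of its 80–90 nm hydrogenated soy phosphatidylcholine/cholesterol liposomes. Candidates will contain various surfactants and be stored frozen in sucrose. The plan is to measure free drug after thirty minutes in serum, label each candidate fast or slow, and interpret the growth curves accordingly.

Those labels would misdirect the interpretation. One freeze-thaw with sucrose roughly halves early release of encapsulated ciprofloxacin, while polysorbate 20 or Brij 30 added beforehand mainly creates a burst of free drug. A candidate labelled fast may therefore be exactly the preparation wanted, with an early dose and a slow remainder. Prepare and assess the candidates as follows.

1. Choose polysorbate 20, which thaws clear, as does Brij 30. In bench experience, sucrose does not prevent lipid agglomeration with polysorbate 80, sorbitan monolaurate, sorbitan monooleate, or poloxamers L44 and L62.
2. Dilute the liposomes to 12.5 mg/mL drug with 90 mg/mL sucrose at pH 6.0. This gives about 4:1 sucrose to lipid by weight. At 2:1, samples cloud soon after thawing.
3. Add 0.05% polysorbate 20 to free about a tenth of the drug, or 0.1% for about a fifth. Mix and allow thirty minutes for equilibration.
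4. Freeze 1 mL aliquots in liquid nitrogen. Freezing at −50°C works too, but gives greater and more variable leakage at the lower dose. Retain unfrozen and surfactant-free frozen controls.
5. Thaw at room temperature and vortex. Measure free drug now, because most of it appears only after freeze-thaw.
6. In 50% serum at 37°C, determine the percentage free at zero minutes, R0, and thirty minutes, R30. Record R0 as the burst and 100 × (R30 − R0)/(100 − R0) as the early rate.
7. Use thawed material promptly, since drug crystals can form outside the vesicles within a day.

As an arithmetic example, suppose R0 were 20 and R30 were 32. The encapsulated pool would have released 15% of its drug, although the raw reading says 32%.

Select the candidate with the desired burst and a rate below that of the unfrozen control, and interpret regrowth against those two values separately.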